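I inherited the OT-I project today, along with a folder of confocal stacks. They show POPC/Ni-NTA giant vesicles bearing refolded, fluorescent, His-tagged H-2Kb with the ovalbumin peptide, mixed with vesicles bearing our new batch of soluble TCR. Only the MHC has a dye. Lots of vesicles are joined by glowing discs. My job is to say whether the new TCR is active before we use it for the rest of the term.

Images like these arise when diffusing protein gets trapped where two membranes meet. TCR could do the trapping, but refolded, labeled class I can also hold vesicles together unaided. I could get this same folder with dead TCR, and with one color I cannot reliably tell which vesicles are paired.

What I need most is a well of H-2Kb vesicles alone, from the same preparation and at the same loading. CD2 alone will make a good negative control, but its even coat would tell me nothing about H-2Kb.

I will subtract background and divide each disc's mean intensity by the sum of the two free-membrane means. Overlap gives 1, and a lipid dye should stay around there. Next I will remake the mixture with a distinct lipid dye in the TCR vesicles and tally Kb–Kb and Kb–TCR contacts separately, over three preparations or more.

Enrichment at verified mixed pairs, judged against H-2Kb alone, would support activity, especially if a weaker peptide reduces it. Until then I cannot approve the batch.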